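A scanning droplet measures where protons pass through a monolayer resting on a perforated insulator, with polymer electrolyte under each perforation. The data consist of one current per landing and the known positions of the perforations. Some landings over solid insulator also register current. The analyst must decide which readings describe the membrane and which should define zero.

A proton registers only if it reaches the electrolyte. Flat insulator blocks it, but a wrinkle lifts the monolayer into a tunnel, probably water-filled, that may lead to a perforation. It follows that position over solid insulator cannot alone define zero or prove a leak. Map the topography after applying the polymer, and trace each active ridge, even to perforations outside the scan. Keep connected activity as probable transport, examine unconnected activity for faults, and define zero on flat support clear of wrinkles and rims. Evidence for such tunnels is limited, so verify every connection.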